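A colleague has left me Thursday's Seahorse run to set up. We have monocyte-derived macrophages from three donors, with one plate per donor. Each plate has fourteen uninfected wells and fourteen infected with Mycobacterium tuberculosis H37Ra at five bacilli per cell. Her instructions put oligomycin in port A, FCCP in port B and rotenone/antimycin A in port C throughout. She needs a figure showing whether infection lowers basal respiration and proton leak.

Port B needs changing before I load anything. At this bacterial dose, cells given FCCP and then the inhibitors may finish with higher oxygen consumption than they had at baseline. Treating that as background would put both infected bars below zero. A smaller rise would be harder to spot, because it would resemble the suppression she is looking for.

Seven wells in each group of fourteen will get vehicle in port B, with everything else unchanged. Their lowest normalized readings after port C, averaged, will be the non-mitochondrial rate for that donor and condition. I cannot borrow the uninfected value, as infection alone may lift the background.

For her figure, I will plot last baseline minus that rate as basal respiration, and oligomycin minimum minus that rate as leak. Leak must be neither negative nor larger than basal.

I will also send overlaid traces, since this correction has had little independent checking. They should coincide up to port B, and any gap after port C will show how much the original layout would have cost us.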